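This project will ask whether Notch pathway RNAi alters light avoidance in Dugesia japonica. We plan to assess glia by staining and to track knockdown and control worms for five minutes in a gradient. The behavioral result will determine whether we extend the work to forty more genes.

A quick verdict of "no defect" from rested worms could be wrong. Glia-depleted Notch knockdowns of Schmidtea mediterranea look nearly normal until shaken under light, and our hunch is that Dugesia will do likewise.

We will assay both groups before and after 20 minutes at 75 rpm, 30 centimeters below an LED, holding temperature and transfer time constant. We will compare changes between groups, including animals that never arrive. Those settings are a first try, to be softened if controls struggle. The forty-gene extension will wait until this pilot reveals a deficit.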